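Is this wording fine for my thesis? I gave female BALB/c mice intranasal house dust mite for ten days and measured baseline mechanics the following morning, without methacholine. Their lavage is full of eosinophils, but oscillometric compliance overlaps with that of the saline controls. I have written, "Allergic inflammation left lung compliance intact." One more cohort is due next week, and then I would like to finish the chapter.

Write "oscillometry detected no difference" instead. In this model it shows only around a 3% drop, even when compliance measured from airless lungs is down around 35%.

Next week, finish with a terminal full-range loop. Under deep anesthesia, ventilate with 100% oxygen for five minutes, then seal the trachea for five to degas the lungs. Ramp slowly up to 40 cmH₂O, return to −10, and compare the deflation slope, ΔV/ΔP, between 3 and 7 cmH₂O. Don't skip degassing, since a loop from 3 to 40 cmH₂O reveals only about 6%.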